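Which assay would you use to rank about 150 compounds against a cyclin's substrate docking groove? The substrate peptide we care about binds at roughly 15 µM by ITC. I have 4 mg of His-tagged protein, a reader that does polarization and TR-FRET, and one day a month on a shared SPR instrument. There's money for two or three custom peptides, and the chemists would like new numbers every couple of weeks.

I'd use competition fluorescence polarization, with a tracer that binds the same groove more tightly than your substrate. A 15 µM tracer would need protein near that concentration, exhausting your supply in a few hundred wells.

Order two fluorescein-labeled peptides based on the tightest published ligand for your cyclin's groove (p21 or p27 for cyclin A), keeping boundaries known to bind and varying the label position, plus an unlabeled version as a control. Check that they dissolve, since a dye can make a soluble peptide insoluble. Titrate protein against 10 nM tracer, aiming for a Kd below 1 µM and a window near 100 mP. Keep your substrate unlabeled and confirm that it displaces the tracer, titrating to about 300 µM. A fall toward free-tracer polarization shows that the tracer reports on the interaction you care about.

Run 20 µL in black, nonbinding 384-well plates, with protein near the Kd, 0.01% Tween-20 and 2% DMSO throughout. At 0.5 µM of a 35 kDa protein, ten-point duplicate curves for 150 compounds consume about 1 mg. Freeze single-use aliquots, include the control curve on every plate, and check total intensity for compound interference.

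Switch to TR-FRET with terbium anti-His and the same tracers if affinity stalls at a few micromolar or many compounds fluoresce. It uses far less protein, though weak tracers need careful background subtraction.

Save the SPR day for confirming your best 10 to 20 compounds, since monthly access won't keep pace with the chemists. Check that the leaders also block the substrate itself, whose contacts may differ from the tracer's.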